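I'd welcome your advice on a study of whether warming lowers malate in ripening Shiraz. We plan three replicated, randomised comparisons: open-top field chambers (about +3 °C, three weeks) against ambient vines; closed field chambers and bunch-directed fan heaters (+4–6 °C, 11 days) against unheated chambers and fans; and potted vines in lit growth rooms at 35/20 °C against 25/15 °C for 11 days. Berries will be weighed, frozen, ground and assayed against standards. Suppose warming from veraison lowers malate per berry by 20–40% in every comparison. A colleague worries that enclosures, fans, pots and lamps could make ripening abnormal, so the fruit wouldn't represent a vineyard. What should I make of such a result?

Let's start inside a berry at veraison. It has stored malate in its vacuoles and is now releasing it for respiration and other metabolism. Each warmer hour speeds that consumption, so over 11 days or three weeks we expect a smaller remaining pool. Because we measure malate per berry, dilution by swelling cannot explain the loss, and prompt freezing preserves the pool as it stood at picking.

Now we can ask what else the berry experiences. In a closed chamber it has stiller, more humid air and altered light. Under a fan it has moving air, while its leaves remain largely at ambient temperature. In a growth room its vine has confined roots and weaker light. Any of these could change ripening, so your colleague's concern is reasonable. However, the control berries also experience the closed chamber, the fan, or the pot and lamps. Only the open-top comparison leaves the enclosure unmatched, and it agrees with the others.

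For the equipment to mislead us, these different disturbances would each have to produce a 20–40% loss in the warmed fruit, or each create a heat sensitivity that ordinary berries lack. That is unlikely, particularly when the fan-heated bunches are on field vines in daylight. Warming does also dry the air, and we might wonder whether the berries simply grew less. They would need to be substantially smaller, though, and had already accumulated most of their malate before treatment. The recorded weights will let us check.

We should take this as good evidence that warming from veraison lowers malate in Shiraz, including vineyard fruit, with faster consumption the likeliest cause. The agreement among methods with different weaknesses answers your colleague's main worry. For the size of the effect in a vineyard, we should lean on the field comparisons, treating the growth rooms as confirmation under controlled temperatures.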